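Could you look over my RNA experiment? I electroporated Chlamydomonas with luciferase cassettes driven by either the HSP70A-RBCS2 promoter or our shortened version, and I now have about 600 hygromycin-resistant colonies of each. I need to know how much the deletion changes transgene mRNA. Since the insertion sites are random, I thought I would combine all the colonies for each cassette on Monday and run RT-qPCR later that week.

Measure luciferase clone by clone first, and let the proportion of positives decide what you extract. Resistance does not guarantee expression, and a largely silent pool can leave both promoters' transcripts so near background that a real difference disappears.

1. Grow about 160 randomly chosen colonies per cassette for three days in 200 µL TAP each.
2. Score (luminescence − parental signal)/chlorophyll fluorescence, and note the fraction positive.
3. If most express with both cassettes, your plan may be fine. If few do, retest the top five of each and mix equal cell numbers. Extend both screens equally if either lacks five.
4. Run RT-qPCR on DNase-treated RNA and calculate 2^(−ΔΔCq) against a reference gene and the full promoter. Replicate with fresh transformations.
5. Label the result as a ratio between top expressers. Give the positive fractions and the remaining colonies' pooled activity separately.

This concern is not well established, and it does not show up in every lab. Confirm that your signal clears parental and no-reverse-transcriptase controls and agrees with luciferase.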